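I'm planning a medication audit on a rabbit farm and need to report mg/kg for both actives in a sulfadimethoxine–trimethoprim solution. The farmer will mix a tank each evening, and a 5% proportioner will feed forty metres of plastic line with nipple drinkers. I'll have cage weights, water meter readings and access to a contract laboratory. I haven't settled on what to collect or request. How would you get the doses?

Start from the fact that the product is remixed, stored and piped before any animal tastes it. Each stage gives ingredients with different solubilities a chance to separate, so knowing what went in, or how much of one came out, doesn't establish the rest.

This particular pair can separate badly in lambs' water systems, with sulfadimethoxine close to target and trimethoprim at something like 5%. It's probably precipitation, but it can happen while the tank looks fine. Your system may lose less. Even so, ordering just the sulfonamide test and applying the label could make a serious underdose look like correct treatment.

Ask the lab for both actives in every sample, and draw water from nipples at the start, middle and end of the line. Collect before the evening mix and about 1, 4, 8 and 12 hours after it, with a tank sample each time to locate any loss. Read the meters at those times too. For each drug separately, multiply nipple concentration in mg/L by intake in L/kg, and sum across the day. If you can pay for only one analyte, report the other as "not determined".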